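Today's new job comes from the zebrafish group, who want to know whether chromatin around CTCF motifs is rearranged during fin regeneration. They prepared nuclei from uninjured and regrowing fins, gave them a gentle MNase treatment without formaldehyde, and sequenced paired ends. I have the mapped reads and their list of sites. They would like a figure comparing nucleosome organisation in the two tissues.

What could be protecting the DNA at these motifs? In gently digested native chromatin, bound CTCF sites can leave pieces of roughly 122–137 bp, sometimes reaching core nucleosome length. My usual 130–200 bp filter might therefore pass CTCF off as a nucleosome. The evidence for those sizes is narrow, and labs do not all see the same thing, so I must check that they apply to fish.

Most of my effort belongs in choosing the lengths. Provisionally, neighbouring nucleosomes get 162–188 bp, which captures particles with linker still attached, and the centre gets 122–137 bp. I accept losing 138–161 bp from the neighbour profile, textbook 147 bp included.

To test that choice, I'll take whichever tissue has stronger binding and plot each fragment's size against its midpoint's offset from the motif. The nucleosome minimum must clear the cloud at zero without erasing the clouds on either side. The library's overall size distribution can't help, as these sites supply so little of it. If the fins were digested harder than intended, long fragments may be scarce and I'll have to derive new limits.

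Then I'll lock the windows across comparably digested samples. Each size class gets midpoint counts per 10 bp, a three-bin running average and division by its mean over the plotted span. The legend should say that this shows positioning rather than absolute occupancy.

If the split works, short pieces will peak at bound motifs and long ones will dip there, with regular peaks alongside. A fragile nucleosome could still sit in that dip, filtered from view.

Only some sites may respond to injury, so I'll cluster by central signal in the better-bound tissue and display both classes for those same clusters in both tissues.

Finally, I'll request CTCF ChIP from uninjured and regrowing fins, plus H3 ChIP from gentle and harder digests. Losing central H3 in the harder digest would point to fragile nucleosomes. Until then the particle stays unnamed, and I won't treat a shrinking peak as CTCF leaving or surviving arrays as CTCF staying.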